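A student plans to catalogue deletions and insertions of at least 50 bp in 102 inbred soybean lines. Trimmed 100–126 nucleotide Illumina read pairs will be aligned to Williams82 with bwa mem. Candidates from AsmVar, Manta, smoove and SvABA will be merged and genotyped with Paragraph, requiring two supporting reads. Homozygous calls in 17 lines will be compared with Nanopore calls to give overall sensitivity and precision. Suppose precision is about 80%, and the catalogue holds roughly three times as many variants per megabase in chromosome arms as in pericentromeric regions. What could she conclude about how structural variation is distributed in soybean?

Short-read callers find structural variants through split reads, unexpected pair spacing, depth changes and local assembly. All of these depend on placing reads at the right locus. A read of 100–126 nucleotides lying within a repeat that has many near-identical copies cannot be placed confidently unless its mate anchors in unique sequence. Insertions much longer than the library fragments are also hard to reconstruct. Combining four callers helps little where all four lack usable reads, and Paragraph can only genotype candidates that were discovered.

In soybean, these limitations follow the very division she is comparing. Chromosome arms are relatively rich in genes and unique sequence, whereas pericentromeric regions are dominated by LTR retrotransposons and other repeats. She should therefore miss a larger share of pericentromeric variants. The effect could be large enough to matter: as an illustration, recovering 60% of variants in arms and 20% in pericentromeres would give a threefold difference from identical true densities.

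The 80% precision does not exclude this, because it describes how many reported calls are confirmed and says nothing about those missed. Overall sensitivity does not help either, since one genome-wide figure conceals regional differences.

She can conclude that variants detectable by this pipeline are about three times as dense in the arms. She cannot yet say that structural variation itself is. A real excess in the arms is plausible, because low recombination and linked selection can reduce pericentromeric diversity, but uneven detection pushes in the same direction and could account for part or all of the ratio.

Her 17 Nanopore lines offer the test. She should estimate sensitivity and precision separately for arms and pericentromeres, split by variant type and size, and compare densities directly in the long-read calls, using regions with adequate coverage. An excess that persists there would support a biological difference.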